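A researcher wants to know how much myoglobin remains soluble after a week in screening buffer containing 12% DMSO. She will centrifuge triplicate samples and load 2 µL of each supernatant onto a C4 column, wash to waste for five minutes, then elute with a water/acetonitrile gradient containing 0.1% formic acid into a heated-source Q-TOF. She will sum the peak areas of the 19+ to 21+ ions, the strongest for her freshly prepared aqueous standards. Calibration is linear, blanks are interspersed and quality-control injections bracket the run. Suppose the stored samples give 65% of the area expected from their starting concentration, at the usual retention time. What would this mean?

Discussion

The measured quantity is the signal from three charge states, so converting it to soluble protein requires that stored myoglobin give the same response per mole as the fresh standards. Linearity, blanks and bracketing controls cover range, carryover and drift. What remains is whether the two materials differ by the time they reach the source.

The first difference is DMSO, which can shift protein charge distributions in electrospray and could move signal out of the 19+ to 21+ window, though laboratories report mixed results on this effect. To do that, it must be in the droplets with the protein. Each injection contains only 0.24 µL of DMSO, which is barely retained on C4 and goes to waste with the buffer salts. At ordinary flow rates for the column, five minutes is ample, so samples and standards spray from effectively the same solvent.

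Next, myoglobin is a globin carrying a noncovalent heme, and a week of storage could alter its fold, heme occupancy or iron oxidation state. However, formic acid, acetonitrile and the stationary phase unfold it and release the heme in standards and samples alike. These high charge states belong to the unfolded apoprotein, so such differences are erased before detection. The assay therefore counts soluble globin whether or not it was still native, which suits her question.

Covalent change would survive the column. Methionine oxidation adds 16 Da, moving the 20+ ion by 0.8 in m/z, potentially outside a narrow extraction window. But DMSO is a sluggish oxidant in ordinary buffers without strong acid, and nothing stated suggests that it would convert a third of the protein. The unchanged retention time is consistent with intact globin, though it does not prove it.

The result can therefore be read directly, with good confidence. About 65% of the starting myoglobin remains soluble after the week, within the scatter of the triplicates. The other 35% or so has left solution, most plausibly by precipitation, with any adsorption to the tube included in that figure.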